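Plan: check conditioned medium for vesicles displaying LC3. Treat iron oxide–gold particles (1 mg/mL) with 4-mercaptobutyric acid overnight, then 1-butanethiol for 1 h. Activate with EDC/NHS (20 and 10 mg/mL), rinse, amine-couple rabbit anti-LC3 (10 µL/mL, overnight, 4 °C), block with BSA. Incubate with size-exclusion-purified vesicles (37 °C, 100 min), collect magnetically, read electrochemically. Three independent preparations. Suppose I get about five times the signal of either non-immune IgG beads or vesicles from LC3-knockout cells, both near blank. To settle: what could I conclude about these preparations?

I'll follow the LC3 from the cells to the electrode. It can enter the medium on vesicles, inside them, or as free protein from damaged cells. Size exclusion leaves most free LC3 behind, since it is only about 15 kDa. Large aggregates or membrane fragments could travel with the vesicles, but they would have to supply most of the accessible LC3 to overturn the reading. That is possible with a dying culture and less likely with a healthy one. LC3 sealed inside intact vesicles stays invisible, and nothing in this incubation should open them extensively.

Next comes the antibody. The acid thiol supplies carboxyl groups, butanethiol fills gaps, and rinsing removes EDC before it can crosslink the antibody. Coupling through amines will leave some molecules badly oriented or with obstructed binding sites. Could that mislead me? It would have to disable nearly all of them to prevent capture, and a fivefold signal shows that enough remain active. Lost affinity would leave some vesicles in the supernatant, lowering the signal without creating dependence on LC3.

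At the magnet, I also collect anything that sticks to the particles, albumin or IgG. If that explained the current, non-immune IgG beads should give a similar response. If the antibody recognised an unrelated vesicle component, knockout material should respond too. Both are near blank. Knockout cells might release fewer vesicles, so I would compare matched particle inputs, but the IgG result independently argues against general stickiness.

I would conclude that all three preparations contain specifically captured, antibody-accessible LC3 in the vesicle fraction, most plausibly on vesicle surfaces. The fivefold figure is a signal ratio over background. It does not tell me the fraction of vesicles carrying LC3, their absolute number or their route of secretion, and none of those is needed to call these preparations positive.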